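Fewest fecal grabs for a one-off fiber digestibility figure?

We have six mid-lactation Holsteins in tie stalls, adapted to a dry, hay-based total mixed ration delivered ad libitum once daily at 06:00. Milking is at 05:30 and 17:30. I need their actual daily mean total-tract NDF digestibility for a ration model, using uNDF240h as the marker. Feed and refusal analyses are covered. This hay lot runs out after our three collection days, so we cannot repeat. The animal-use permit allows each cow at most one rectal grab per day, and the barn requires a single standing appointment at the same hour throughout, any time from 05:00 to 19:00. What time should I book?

Start with what the grab has to tell you. The marker method compares the proportion of NDF that is undigestible in the feed eaten with the same proportion in feces. Changes in fecal water therefore do not matter. What matters is whether the ratio of marker to NDF at your chosen hour resembles the ratio for the whole day.

That ratio can cycle when cows are fed once daily, because eating and rumination change which particles leave the rumen. Sampling on three days averages out random variation, but it repeats any error tied to the hour. So does adding cows on the same schedule. For scale, a 5% error in the ratio moves a digestibility of 50% by about 2.5 percentage points.

Normally you would rotate sampling times, but the standing appointment rules that out. Shifting feeding time instead would disturb the routine you want to measure. Happily, the cows are adapted, the dry ration is available all day, and the rumen mixes fiber over many hours, all of which should keep the cycle modest. Refusal analyses already account for sorting.

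Now consider the hour. Morning milking is convenient, but it comes at the end of the overnight lull in eating and may sit near one extreme. Evening milking, about half a cycle later, may sit near the other. A time between them, after the main morning meal has had several hours to move digesta along, has a better chance of being near the average. This is a physiological judgment, since transit delays prevent an exact calculation.

Book 14:00, eight hours after feeding. Take one grab per cow on all three days, 18 in total, and pool equal dry weights within each cow. I am moderately confident this will come within a few percentage points of the daily mean. Label the result as a fixed-time estimate, because some time-of-day bias remains a risk.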